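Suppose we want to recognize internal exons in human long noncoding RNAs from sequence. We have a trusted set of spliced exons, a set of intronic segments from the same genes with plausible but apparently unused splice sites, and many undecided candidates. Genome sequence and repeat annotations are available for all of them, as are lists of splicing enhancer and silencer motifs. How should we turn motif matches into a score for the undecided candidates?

Most people would begin with De, the fraction of the candidate covered by motifs. To see what that omits, consider how these values fall in human internal coding exons. Compared with unused segments, or pseudo-exons, real ones average higher enhancer coverage and lower silencer coverage. Their flanking introns depart in the opposite direction.

Call the flanking coverage Di. Since De and Di shift in opposite directions, subtracting one from the other makes the two shifts add. Dividing by the larger value keeps the result between −1 and +1:

C = (De − Di) / max(De, Di).

We define C as zero when both are zero. Nothing in this argument requires the cell itself to compare the regions.

To obtain De, take the sense-strand exon without its outer 3 nucleotides at each end. To obtain Di, pool 100 nucleotides from each intron, leaving out the 20 just before the exon and the 6 just after. These omissions keep the core splice signals largely out of the count. Require exons of at least 46 nucleotides and introns of at least 126. Calculate C separately with the combined hexamer lists, ESEcomb for enhancers and ESScomb for silencers.

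For mostly ancient human coding exons with fixed splice sites, balanced against repeat-free pseudo-exons, enhancer C above +0.136 or silencer C below −0.216 favors an exon, each with about 70% accuracy. The improvement over De is roughly ten points for silencers and a few for enhancers.

Whether noncoding exons share that benefit is an open question. If they do, De alone will misclassify candidates needlessly, so test the premise:

1. Match the trusted exons and pseudo-exons for splice-site strength, length and repeat class.
2. Reserve part of the data, and fit a logistic regression on De and Di to the rest.
3. On the reserved part, compare the area under the ROC curve, which measures separation across all thresholds, for De, Di, C and the regression.

If the flanks contribute nothing, score the candidates by De. Otherwise, adopt the best performer and refit its cutoffs by cross-validation.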